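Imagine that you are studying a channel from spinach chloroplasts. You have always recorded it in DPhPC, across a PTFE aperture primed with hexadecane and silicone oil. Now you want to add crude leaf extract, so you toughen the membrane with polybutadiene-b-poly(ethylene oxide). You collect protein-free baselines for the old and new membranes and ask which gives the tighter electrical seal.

That contest looks fair, but the oil may handicap one side. DPhPC tolerates silicone oil, while the hybrid reportedly leaks with it and seals on hexadecane alone. So take silicone-free chambers and films, and prime for both membranes with 4% v/v hexadecane in pentane. Then compare their leaks, G = [I(V) − I(0)]/V, before adding channels. The evidence is qualitative and limited to one copolymer, so test yours by trying both membranes with both oils several times. Whenever you change the membrane, ask whether the oil still suits it.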